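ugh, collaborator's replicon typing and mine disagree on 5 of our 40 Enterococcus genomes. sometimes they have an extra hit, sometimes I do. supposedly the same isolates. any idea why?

Most likely you're using different database versions, thresholds or assemblies. Any of these can push borderline hits in either direction. I'd check in this order:

1. Compare the typing settings. PlasmidFinder's web tool and ABRicate have different defaults, and databases gain and rename replicons. Agree on one tool, one release including the Gram-positive replicons, and shared cutoffs, such as 90% identity and 60% coverage.

2. Look at the assemblies. Enterococcal plasmids are full of repeats, so rep genes can be split or discarded with short contigs. Disputed hits at contig ends or on tiny contigs point to this. An assembler can also drop a whole plasmid from both the contigs and the graph, so type directly from reads with KMA before calling a replicon absent.

3. If you sequenced separately, consider real plasmid loss or different colony picks. No reads for the replicon in an otherwise well-covered sample supports this, and PCR on both stocks can confirm it.

4. Check for swaps or contamination. Different STs or many core SNPs suggest a mix-up, while very low-depth hits suggest carryover. Restreak and resequence those isolates.

The quickest test is to get their five assemblies and run them through your pipeline. If the disagreement disappears, it was the settings or database. If it persists, map both read sets to the disputed rep genes. Ask for their full hit table too, since identity and coverage values often explain things immediately.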